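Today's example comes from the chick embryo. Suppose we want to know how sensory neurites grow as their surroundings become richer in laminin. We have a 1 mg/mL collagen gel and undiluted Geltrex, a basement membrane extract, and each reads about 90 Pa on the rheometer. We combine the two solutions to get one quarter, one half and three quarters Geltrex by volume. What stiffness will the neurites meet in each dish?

You might say 90 Pa throughout. Expect that at one quarter Geltrex, but expect the other two blends to be softer than either ingredient. Each solution dilutes the other, and halving collagen cuts its modulus roughly four- to eightfold. The fibrils also become fewer and less connected, and the thinned extract cannot make up the loss. Evidence for exactly where this dip falls is limited, and it may move with your materials. So measure every blend in triplicate before you credit laminin for anything those neurites do.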